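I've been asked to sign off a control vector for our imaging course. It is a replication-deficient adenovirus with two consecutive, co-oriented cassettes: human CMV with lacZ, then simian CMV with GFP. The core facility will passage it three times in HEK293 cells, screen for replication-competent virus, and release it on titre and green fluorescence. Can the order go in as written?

Picking up E1 from the cells is what everyone asks about, and the screen covers that. But the map shows two versions of one ancestral element with a gene sandwiched between them. Such versions can still recombine after diverging, probably because a few short matches suffice, and the gene between them is lost.

Here lacZ would go and GFP would stay. Both titre and fluorescence would pass, and the students would put their pale X-gal staining down to bad technique.

I won't sign yet. Human and simian CMV are only about 61% identical, but three passages can leave hardly any of the intervening gene. I can't know the rate for our insert, so I'll ask for GFP to go under EF1α, which is unrelated to CMV, with a different polyadenylation signal on each cassette. I'll also add a release test, in which DNA from the final purified stock is digested next to the plasmid. It must show no extra bands, and a lacZ fragment at full strength relative to the backbone.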